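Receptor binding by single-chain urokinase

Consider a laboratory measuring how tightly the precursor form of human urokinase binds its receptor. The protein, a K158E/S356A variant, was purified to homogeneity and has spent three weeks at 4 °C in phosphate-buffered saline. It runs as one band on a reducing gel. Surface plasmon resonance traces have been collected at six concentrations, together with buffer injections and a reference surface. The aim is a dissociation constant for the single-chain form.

Fit all six traces globally to a one-to-one binding model after subtracting the reference and buffer responses. Calculate KD = koff/kon and inspect the residuals as usual.

Storage would matter if the protein had a working catalytic site. Even K158E can become two-chain enzyme in the refrigerator, apparently through cleavage by urokinase itself, which calls for storage in benzamidine and its removal just before use. Here, however, S356A replaces the catalytic serine, so these molecules cannot cut one another. Report the fitted constant as that of the single-chain protein.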